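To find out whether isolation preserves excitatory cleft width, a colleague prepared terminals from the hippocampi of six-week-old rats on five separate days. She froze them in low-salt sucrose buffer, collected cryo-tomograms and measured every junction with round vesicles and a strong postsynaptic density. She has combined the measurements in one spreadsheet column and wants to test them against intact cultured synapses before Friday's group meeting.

A single average could suggest that isolation widens all clefts, when the change may belong to just one kind of particle. Synaptosomes, which retain an open piece of postsynaptic membrane, can measure around 40 nm against an intact 31 nm, an excess of about 30%. Synaptoneurosomes, whose postsynaptic side is sealed, should lie near 32 nm. Her selection admits both, since vesicles and densities can look normal in either. She should redo the analysis as follows.

1. Confirm that each day's material includes both kinds. If more is needed, homogenize, centrifuge at 800 g for 10 minutes and keep the supernatant. Particles prepared together share age, buffer and imaging conditions, which the cultures do not.
2. Hide the existing widths and follow each postsynaptic membrane through its volume. Record it as sealed if it closes, open if it ends freely, or uncertain if it cannot be followed. Everything else depends on this sorting.
3. Measure between the same landmarks throughout. Bilayer centers give values 4–5 nm larger than facing surfaces.
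4. Present a count, mean and standard deviation for each class, allowing for more scatter in synaptosomes than in cultures. A combined mean runs at roughly 32 + 8f nm for an open fraction f, so a shifting mixture could pass for biology.
5. Calculate the open-minus-sealed difference for each of the five days, and check that it recurs.
6. Compare the sealed internal control with the cultures. If they agree, either can supply native distances. If both isolated classes disagree with the cultures, investigate buffers, tissue source and measurement settings.
7. Save the thinner, less crowded synaptosomes for receptor averaging and postsynaptic organization.

The expected widths have limited support, and their order is more dependable than their values. Widening may be absent after purification and return to physiological saline. Her day-by-day differences will show whether it occurs with her protocol.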